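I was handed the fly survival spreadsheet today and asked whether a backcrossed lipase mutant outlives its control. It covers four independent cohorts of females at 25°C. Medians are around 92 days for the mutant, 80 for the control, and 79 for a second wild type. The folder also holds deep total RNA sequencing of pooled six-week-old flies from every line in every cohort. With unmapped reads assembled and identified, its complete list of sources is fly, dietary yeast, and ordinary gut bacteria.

Before crediting a gene, I want to know that the control is healthy. Separately housed stocks can mislead when one quietly carries something like Nora virus. A control that dies early then makes a normal mutant seem long-lived, and backcrossing does nothing to rule that out. I would worry about it with untested stocks, especially with a control median near 50 days.

Here the sequencing settles the matter. Nora, Drosophila A, C, and sigma are all RNA viruses, and an established infection should show up in deep total RNA data from old flies. The unmapped reads were examined, and none of these appeared. The samples came from the actual cohorts, so they also cover infection picked up during earlier handling. Both wild types living about 80 days fits that picture. I have no reason to bleach or rederive anything.

I will take one median per line per cohort, run an ANOVA with cohort as a block, and correct the pairwise comparisons. Treating individual flies as replicates could confuse vial effects with genotype. If the difference holds, I will report it with its confidence interval and suggest a rescue experiment.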